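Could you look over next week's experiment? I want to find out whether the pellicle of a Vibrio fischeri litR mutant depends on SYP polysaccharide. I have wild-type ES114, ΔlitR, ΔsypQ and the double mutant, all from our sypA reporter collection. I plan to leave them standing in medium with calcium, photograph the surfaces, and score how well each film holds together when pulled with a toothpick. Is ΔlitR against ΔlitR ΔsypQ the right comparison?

Yes. Deleting sypQ can mislead when it serves as a handling convenience and the resulting promoter measurement is applied to intact cells. You are asking whether the film needs the polysaccharide, so the deletion is your experimental variable.

Grow all four strains together in independent replicates and score coded cultures at the same age. Record presence and cohesion separately, since cells without sypQ can still form a film. If the double mutant consistently loses the cohesion seen in ΔlitR, conclude that this cohesion requires the polysaccharide. Go ahead as planned.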